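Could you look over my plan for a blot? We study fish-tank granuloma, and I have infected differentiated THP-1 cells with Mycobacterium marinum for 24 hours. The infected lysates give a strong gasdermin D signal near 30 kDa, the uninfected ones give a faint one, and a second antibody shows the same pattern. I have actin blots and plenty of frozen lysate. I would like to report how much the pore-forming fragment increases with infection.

In THP-1 cells infected with mycobacteria, the gasdermin D signal near 30 kDa can hold two bands, with only the upper matching the pore-forming fragment. Different antibodies can recognize both, so your second antibody cannot settle identity. If the bands are equally strong, measuring them together doubles your signal. Evidence for this doublet is limited, so let your own gel decide.

Make a reference by giving differentiated THP-1 cells 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Run it beside your infected and time-matched uninfected lysates on a 12% Bis-Tris gel, at 20 µg per lane. Use a long run and short exposure to distinguish bands 1–2 kDa apart.

Measure only the band level with the reference, mixing reference and sample in one lane if alignment is doubtful. Divide its band/actin ratio by the uninfected ratio, or report band/actin alone if the uninfected band is at background. Record any other band separately as unassigned. Describe your result as cleavage, since alignment does not prove that pores formed.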